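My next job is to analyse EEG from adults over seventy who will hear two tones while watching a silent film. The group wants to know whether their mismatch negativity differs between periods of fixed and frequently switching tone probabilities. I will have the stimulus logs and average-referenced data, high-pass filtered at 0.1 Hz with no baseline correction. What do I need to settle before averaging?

I need to settle the labels. In healthy young men on one paradigm, this pipeline sometimes misses the phase difference when deviants must follow five identical tones, despite a clear overall response. Requiring two, with matched standards, detects it. That advantage isn't established for older listeners, so I'll check how much labelling matters.

Alongside the five-repetition set, I'll take changes and repeats following at least two identical tones, thinning repeats to equal changes at each run length. I'll hold preprocessing fixed and compare both interaction estimates and their confidence intervals.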